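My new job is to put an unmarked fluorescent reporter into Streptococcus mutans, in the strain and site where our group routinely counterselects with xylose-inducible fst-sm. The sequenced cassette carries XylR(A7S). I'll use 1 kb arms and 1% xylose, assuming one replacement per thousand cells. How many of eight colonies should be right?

I'm relying on a quoted selection strength, and such figures can collapse when a lethal switch enters a different host or site. This very allele barely selects in S. gordonii, where A7T gives about a thousandfold reduction, perhaps through a difference in repressor stringency.

That disappointment requires a mismatch between the figure and the setting, though. I have a known allele in S. mutans, where it can give about 10,000-fold, and although it is weaker in some strains, it already works routinely in mine at this site, so I'll take that as my estimate.

So I expect ten recombinants for each escaping parent, or about seven correct colonies out of eight. I'll keep A7S, run the usual no-DNA control, pick my eight, confirm marker loss and sequence the insertion.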